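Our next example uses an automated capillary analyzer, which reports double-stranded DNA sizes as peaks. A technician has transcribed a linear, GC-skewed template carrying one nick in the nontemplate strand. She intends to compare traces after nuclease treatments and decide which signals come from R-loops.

Put RNase H and S1 into the same reaction, and look for peaks that grow. Searching only for disappearing signals would mislead you, because the nicked strand can fold on itself, leaving the template open to S1 once the RNA goes. Expect a narrow peak at the distance from the upstream end to the nick, plus a broad hump roughly 100–200 base pairs shorter than the remainder. Keep S1 low enough to spare bare nicks. Support comes from a single region, so check that your peaks depend on nicking, transcription and both enzymes.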